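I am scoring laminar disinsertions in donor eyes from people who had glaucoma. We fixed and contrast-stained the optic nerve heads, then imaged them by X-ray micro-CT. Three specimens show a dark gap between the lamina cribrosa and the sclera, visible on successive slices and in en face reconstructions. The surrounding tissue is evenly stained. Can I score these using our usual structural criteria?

Yes, go ahead. A dark band at this location needs extra scrutiny in conventional OCT, where scleral birefringence changes the light's polarization and can make an intact insertion look detached. Your contrast comes from X-ray attenuation, so that mechanism does not operate.

Follow each discontinuity in three planes, confirm that the laminar beams stop short of the scleral wall, and make your routine checks for dissection tears and shrinkage. Have a second reader score the specimens independently, then report qualifying gaps as disinsertions, giving their position and extent.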